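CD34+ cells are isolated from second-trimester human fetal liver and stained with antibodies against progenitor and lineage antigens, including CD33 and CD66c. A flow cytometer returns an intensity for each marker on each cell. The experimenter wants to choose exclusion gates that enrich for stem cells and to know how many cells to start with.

Keep CD66c and CD33 out of any exclusion until you have measured how many phenotypic stem cells they label in this tissue. The reasoning follows from how the signal is made.

1. A cell's signal is background plus bound antibody, so it reports antigen, whatever the cell's fate. Postnatal marrow suggests that CD66c labels a few granulocyte progenitors. At 16–22 post-conception weeks, however, both antigens are broadly present on liver CD34+ cells, possibly on most.

2. A pooled channel adds signals together, and their sum cannot identify the contributor. The pilot therefore needs separate lineage channels, plus CD34, CD38, CD45RA, CD90, CD49f and ideally CD201 and GPI-80.

3. If most cells bind antibody, the main peak moves. Background must therefore come from Fc-blocked fetal fluorescence-minus-one controls. Adult blood mononuclear cells provide an intensity reference.

4. Signals span decades and scatter around zero, so apply asinh(x/cofactor), with a cofactor that leaves background as one peak. Build a shared UMAP from equal numbers of live singlets per sample, and check that fetal clusters contain several donors.

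5. A gate removes every cell above its threshold. Overlay each marker on the CD34+CD38−CD45RA− region where stem markers coincide, confirm on each donor's conventional plots, and record intensity as well as percentage. Then calculate the deciding quantity: **loss = marker-positive phenotypic stem cells / all phenotypic stem cells**. Exclude on that marker only if loss is negligible.

6. Successive losses multiply, so **starting cells = desired events / (gate frequency × viability × CD34 purity × recovery)**. Use the smallest gate, which may be the double-negative one. Measure its frequency directly, because the markers may be correlated.

The premise rests on limited, qualitative evidence. Check suspect staining through titration, unmixing and another clone, and remeasure for other ages or tissues. Only sorting and functional testing can show whether positive cells are committed or engraft.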